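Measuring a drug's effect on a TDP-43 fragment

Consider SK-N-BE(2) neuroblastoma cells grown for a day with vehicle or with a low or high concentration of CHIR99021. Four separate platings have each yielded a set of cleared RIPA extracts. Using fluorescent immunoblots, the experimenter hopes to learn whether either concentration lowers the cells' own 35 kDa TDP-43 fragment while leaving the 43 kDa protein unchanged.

The first choice of primary is the mouse monoclonal Abcam ab57105. Proteintech 10782-2-AP looks suitable because its immunogen overlaps the fragment, but it may reveal only full-length protein, making a drug that more than halves the fragment seem inert. Apply ab57105 at 1:1,000 overnight at 4°C, measure each band below saturation, subtract background, and compare fragment/loading control and fragment/full-length with vehicle. This preference has not held in every laboratory, so verify that your vehicle extracts give a comfortably measurable fragment before trusting a negative result.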